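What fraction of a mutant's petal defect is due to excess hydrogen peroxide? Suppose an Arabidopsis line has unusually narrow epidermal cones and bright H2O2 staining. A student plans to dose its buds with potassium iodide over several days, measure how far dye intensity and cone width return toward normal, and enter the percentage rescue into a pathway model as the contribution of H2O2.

Measure superoxide as well as H2O2 before giving the model any number. The reason follows from how a rescue arises. To a first approximation,

ΔW = aΔH + bΔS,

where ΔW, ΔH and ΔS are the treated-minus-mock differences in width, H2O2 and superoxide, and a and b are unknown sensitivities. Equating rescue with the peroxide contribution assumes that bΔS is zero.

Yet successive iodide doses elevate superoxide staining in wild-type Arabidopsis petals, on the evidence of a single probe judged by eye. Laboratories disagree on the sign, since staining drops in pathogen-exposed or ROS-overproducing mutant roots. For mutant petals, therefore, assume neither a positive ΔS nor zero.

Take mock and treated petals from several plants. Stain separate samples with dihydroethidium for superoxide and CM-H2DCFDA for H2O2, and compare matched regions at constant settings. Verify a dihydroethidium shift with nitroblue tetrazolium. A fall in H2O2 alone makes peroxide the more plausible cause and calls for a second scavenger.

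Even with both relative signals, one equation cannot yield two sensitivities. Enter the percentage as "rescue by iodide," with both staining results attached, and leave the H2O2 contribution unassigned.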